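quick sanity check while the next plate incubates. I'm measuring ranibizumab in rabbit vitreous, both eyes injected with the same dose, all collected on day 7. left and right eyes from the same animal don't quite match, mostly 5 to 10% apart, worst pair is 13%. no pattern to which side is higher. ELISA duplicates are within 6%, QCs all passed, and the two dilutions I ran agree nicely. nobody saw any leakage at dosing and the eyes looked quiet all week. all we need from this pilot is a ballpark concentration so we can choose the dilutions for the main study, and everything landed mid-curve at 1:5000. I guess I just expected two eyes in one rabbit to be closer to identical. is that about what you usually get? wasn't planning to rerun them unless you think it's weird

Yes, that's normal, and I wouldn't rerun them. Agreement within 5 to 10% is good for fellow eyes, and 13% is unremarkable. Each eye gets its own injection, so small differences in delivered volume, vitreous volume and collection add to your assay variation.

Go ahead with 1:5000 for day 7 at this dose. If the main study includes other days, scale the dilution using a vitreal half-life of about three days, which suggests roughly 1:20,000 on day 1 and 1:1000 on day 14.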